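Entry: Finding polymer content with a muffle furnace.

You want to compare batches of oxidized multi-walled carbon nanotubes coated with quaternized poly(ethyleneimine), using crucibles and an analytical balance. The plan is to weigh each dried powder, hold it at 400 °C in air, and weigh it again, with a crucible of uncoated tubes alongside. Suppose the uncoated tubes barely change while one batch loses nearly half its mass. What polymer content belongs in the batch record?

Diagnosis: The weighings don't yet give you a polymer content. They show how much mass left, without showing what it was. Subtracting the control assumes that tubes burn alike with and without a coating, which a steady control cannot demonstrate.

When such tubes, coated non-covalently with the quaternized hyperbranched polymer, are heated at 5 °C/min in oxygen, they lose much more below 400 °C than the bare tubes' loss plus the polymer indicated by nitrogen. Part of the nanotube carbon probably burns along with the coating. That mismatch isn't established for a furnace hold in air, but don't count on air to prevent it.

Action:

1. Take unheated material from each batch, wash away unbound polymer and dry it.
2. Submit it for nitrogen elemental analysis, along with the starting tubes and the actual quaternized polymer. Don't substitute a value for ordinary poly(ethyleneimine), because quaternization and counterions alter the nitrogen content.
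3. From the nitrogen mass percentages, calculate polymer wt% = 100 × (N_batch − N_tubes)/(N_polymer − N_tubes).

If you hope to keep using the furnace, test it first. Mix weighed dry tubes and polymer in water at about the loading you expect, and dry the mixture without washing so that all the polymer stays in. Put it through your usual heating and control subtraction. A result clearly above the weighed polymer fraction shows that the procedure reads high.

Is the nitrogen route sure to give the right number? You can rely on it for a workable estimate that doesn't depend on which component burns first. Its accuracy against a known composition isn't established for these materials, so it shouldn't be presented as exact. The furnace is only worth a try, and earns a quantitative role only by recovering known loadings of your own materials.

Enter the nitrogen value in the batch record, marked as an estimate, and log the furnace loss as a sign that coating is present.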